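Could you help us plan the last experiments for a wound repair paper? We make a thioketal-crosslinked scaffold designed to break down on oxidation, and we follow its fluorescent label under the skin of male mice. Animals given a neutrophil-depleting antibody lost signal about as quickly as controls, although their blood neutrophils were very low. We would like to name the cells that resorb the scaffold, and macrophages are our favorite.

Switch off the oxidative burst before naming any cell. Implant scaffolds in gp91phox-deficient males and normal males of the same background, normalize fluorescence to an early baseline, and compare plateaus and times to half signal. This can reveal a dependence that antibodies miss, because the few neutrophils escaping depletion still reach the scaffold and still make oxidant.

Next, follow scaffolds after irradiation and stem cell transplantation, counting their cells during any plateau and when resorption starts. Include a hydrolyzing material such as oxidized alginate, which should be indifferent to irradiation.

In your antibody groups, count scaffold neutrophils early and near the control half-life using intracellular Ly6G. Divide treated by control counts, remembering that a small fraction could be enough.

If resorption stalls without the burst and restarts as neutrophils come back, the results support a key role for functional neutrophils. Until then, their role is open. Neither test rules out macrophages, and the approach rests on limited work with hyaluronic acid, so let the knockout comparison show whether it suits your polymer.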